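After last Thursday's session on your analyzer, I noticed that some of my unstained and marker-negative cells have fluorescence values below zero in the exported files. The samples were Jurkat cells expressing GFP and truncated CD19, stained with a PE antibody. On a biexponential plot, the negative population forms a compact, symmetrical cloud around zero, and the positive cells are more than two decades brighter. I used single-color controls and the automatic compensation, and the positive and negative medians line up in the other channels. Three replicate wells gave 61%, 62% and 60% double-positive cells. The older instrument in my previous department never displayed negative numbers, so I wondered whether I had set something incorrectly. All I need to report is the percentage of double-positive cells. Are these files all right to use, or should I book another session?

Your files are fine to use, and there is no need to book another session. A compact, symmetrical negative population around zero, matching medians in the other channels and positives more than two decades brighter are just what good data look like.

Negative values are normal on a digital cytometer. The instrument subtracts a background baseline from each measurement, and compensation then subtracts the estimated spillover. For a cell with almost no fluorescence, random measurement noise can leave the result slightly above or below zero. Many older instruments used logarithmic amplifiers or displays that could not represent those values, so the same events simply piled up against the axis.

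To finish the analysis:

1. Keep the biexponential display for both GFP and PE, with the same scaling for every sample. A conventional log plot would squash part of your negative population onto the edge.

2. Gate on intact cells and then singlets, since a GFP-only cell stuck to a PE-only cell can count as double-positive. Exclude dead cells too if you included a viability dye.

3. Set the quadrants using your controls. In this two-color panel, the GFP-only cells give you the PE boundary and the PE-only cells give you the GFP boundary. If you compensated with beads, use your negative cells and the clear gap between populations.

4. Make sure the lower and left quadrants include the events below zero. They are real cells, and dropping them would inflate your double-positive percentage.

5. Apply the same gates to all three wells.

If that is how you gated already, report 61% double-positive cells with a standard deviation of 1 percentage point across three replicate wells, and state the parent population. Save the instrument settings and analysis template so that you can use them for your next run.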